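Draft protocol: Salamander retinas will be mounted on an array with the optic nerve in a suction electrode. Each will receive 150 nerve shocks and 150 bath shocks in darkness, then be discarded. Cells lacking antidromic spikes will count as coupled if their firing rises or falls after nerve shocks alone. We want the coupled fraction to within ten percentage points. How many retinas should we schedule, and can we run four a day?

The count pools two different responses under one mechanism because they share a trigger. Yet a single strong stimulus can both recruit a pathway and alter the cells being observed. Replication narrows the error bars around such a mixture without separating it.

Your rises and falls may have different origins, and neither the bath shocks nor the absence of antidromic spikes assigns either to the network. In salamander, the late fall is lost under gap-junction blockade but the brief rise remains, possibly because stimulation changes intrinsic excitability. Your fraction could therefore be precise and much too high. Budget for longer sessions, beginning with a pilot:

1. Keep cells firing above 1 Hz, and space the 150 shocks 1–1.5 seconds apart.
2. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each bin against the preceding 320 ms of baseline, bootstrapping trials with Bonferroni correction.
3. Repeat on the same cells in 100 µM meclofenamic acid, confirming that suppression disappears.
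4. Reserve separate retinas for 100 µM picrotoxin plus 1 µM strychnine.
5. Tally the phases separately, leaving surviving excitation out of the coupling estimate. Set the daily load from the pilot's duration, and the sample size from how blocker-sensitive suppression varies between retinas.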